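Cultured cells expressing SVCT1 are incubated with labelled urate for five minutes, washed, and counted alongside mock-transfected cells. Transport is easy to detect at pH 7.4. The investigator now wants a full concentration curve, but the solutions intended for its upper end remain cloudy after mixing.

**1. Which buffer change would help, and how much activity should remain?**

Raising the pH to 10 with 20 mM CAPS makes 1.5 mM urate workable. Roughly 100% of the neutral activity should remain for human or mouse SVCT1 in a five-minute HEK293 assay.

**2. Urate's second pKa is near 10. Why not predict half the activity, or less after allowing for stress?**

That prediction assumes that transport tracks the bulk monoanion concentration and declines on both sides of neutrality. Neither is a safe assumption, and together they can underestimate uptake more than twofold. The tolerance is unexplained and does not prove that the dianion is carried.

**3. How should the investigator proceed?**

Because modest pH effects have not been excluded, she should first compare 10 µM urate uptake in sodium-matched buffers at both pH values, subtracting each buffer's mock signal. A ratio near one, with intact cells and uptake linear in time, justifies the alkaline series. She then fits v = Vmax × S/(Km + S) and reports pH 10 constants. A substantial change means staying neutral and reporting clearance instead.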